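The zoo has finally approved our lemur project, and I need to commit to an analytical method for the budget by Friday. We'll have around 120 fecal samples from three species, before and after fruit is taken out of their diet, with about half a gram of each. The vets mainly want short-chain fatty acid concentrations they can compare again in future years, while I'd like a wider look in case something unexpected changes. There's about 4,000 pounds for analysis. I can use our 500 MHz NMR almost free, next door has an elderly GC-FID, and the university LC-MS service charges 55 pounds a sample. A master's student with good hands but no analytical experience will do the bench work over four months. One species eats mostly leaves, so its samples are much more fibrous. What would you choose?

Choose NMR. It gives the vets acetate, propionate and butyrate concentrations and gives you a few dozen other metabolites, with preparation a beginner can learn quickly. LC-MS would cost 6,600 pounds, and these acids usually need a dedicated assay.

1. Spend the first month piloting all three species, checking spike recovery and whether the fibrous samples need more buffer.
2. Freeze samples promptly and consistently. Homogenise each, then allocate 150 mg for extraction, 100 mg for dry matter and the rest for storage at minus 80 °C.
3. Extract wet, since drying can lose volatile acids. Bead-beat in 1.2 mL of cold phosphate buffer at pH 7.4 and spin twice.
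4. Pass through 3 kDa filters (14,000 g, 30 minutes, 4 °C), prerinsed ten times to remove glycerol. Spinning alone can leave broad, variable background at 1 to 5 ppm that inflates concentrations and could mimic a diet effect. Then add D2O to 10% and DSS to 0.5 mM.
5. Run 1D NOESY with presaturation in random order, with a pooled control every ten samples. Have the facility set a fully relaxed delay for quantification.
6. Report per gram both wet and dry, since removing fruit may change water content.

I'd provisionally budget 1,500 pounds for filters, other consumables and standards, 800 for checking 20 samples by GC-FID, 1,100 for optional LC-MS on ten before-and-after pairs, and 600 for contingency. GC-FID becomes the better main assay if the vets need the minor branched acids and someone next door will support it.

Freeze plenty of pooled aliquots, so future years can be checked against this one.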